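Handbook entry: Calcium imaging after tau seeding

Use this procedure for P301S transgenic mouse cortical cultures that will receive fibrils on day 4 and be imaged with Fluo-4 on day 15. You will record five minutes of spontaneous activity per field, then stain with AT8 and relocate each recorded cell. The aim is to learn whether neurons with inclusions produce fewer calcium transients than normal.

A quick comparison with neighbours may understate the change, as detergent extraction hides their diffuse and punctate AT8. Whether that staining signals damage is unresolved.

1. Record unseeded P301S cultures too, because neighbours may be affected.
2. Pilot seeded and unseeded replicates with and without extraction, since findings vary by lab.
3. If unextracted AT8 in inclusion-negative cells separates the conditions, classify with it. Otherwise, score only inclusions, using MC1, pFTAA or extraction.
4. Use the unseeded reference unless neighbours match it in staining and activity.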